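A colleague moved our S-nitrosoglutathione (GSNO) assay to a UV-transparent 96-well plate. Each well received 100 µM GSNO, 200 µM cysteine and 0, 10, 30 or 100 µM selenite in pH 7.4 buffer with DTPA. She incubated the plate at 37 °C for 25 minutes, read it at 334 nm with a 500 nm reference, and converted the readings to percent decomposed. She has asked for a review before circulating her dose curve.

These percentages should not be circulated, because a finished reaction can look half finished at 25 minutes. With cysteine and 10 µM selenite, GSNO is essentially gone in about five minutes. Secondary products then raise the absorbance to a steady level, and the 500 nm reference does not cancel them. Her highest doses could appear weakest while reacting fastest.

She should repeat the plate in kinetic mode. After reading GSNO alone, she should add selenite and then cysteine, and scan 250–600 nm every 30 seconds for half an hour, using few enough wells to keep that pace.

For each well, she should plot A = A334 − A500 and report (A_start − A_min)/A_start with the time of the minimum. Wherever the trace rebounds, that fraction is a lower bound, and the spectra will show whether the 334 nm band has vanished. A rise in raw A480 signals the products.

Doses should be ranked by the half-time of the fall. Extra wells at 0.5–3 µM selenite would show the extent more clearly.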